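**Neospora drug plates**

A lead acetate strip blackens over cultures of the Campylobacter fetus biovar that makes hydrogen sulfide. Slow producers leave it white at the standard three-day reading and get assigned to the wrong biovar, although most darken it by day five.

Enzymes that burst bacteria are followed by the clearing of a cloudy suspension. Impaired variants may do little for an hour and then clear it rapidly, so a run timed for the normal enzyme calls them inactive. In both tests, observation stops before the stragglers respond.

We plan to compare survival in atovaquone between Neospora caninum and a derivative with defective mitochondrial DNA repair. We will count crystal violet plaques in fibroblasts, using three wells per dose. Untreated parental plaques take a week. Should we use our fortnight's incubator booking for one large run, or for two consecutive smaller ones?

Choose one run. A week is the robust strain's deadline, and an unbroken monolayer could be as misleading as a white strip or a cloudy tube. Two short runs might agree perfectly while both understating survival.

In the related parasite Toxoplasma, repair mutants can survive continuous atovaquone yet show no plaques at days 5–7, and need about 12 days. For Neospora this is only a suspicion, which spare plates should settle.

1. Allow invasion without drug, then add atovaquone and leave it on.
2. Fix separate vehicle plates while countable.
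3. Inspect treated spares on days 5 and 7. Healthy vacuoles without clearing mean that more time is needed.
4. Fix both treated strains together, provisionally on day 12, extending the booking if clusters have yet to become plaques.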